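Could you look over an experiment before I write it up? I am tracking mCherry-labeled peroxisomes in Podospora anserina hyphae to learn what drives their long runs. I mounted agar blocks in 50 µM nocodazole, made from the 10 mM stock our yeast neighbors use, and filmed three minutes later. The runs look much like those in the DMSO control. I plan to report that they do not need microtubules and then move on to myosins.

That report could dismiss microtubules while they are still in the cells, carrying your peroxisomes. Podospora bundles can withstand 175 µM nocodazole on mounting, and clearing them immediately takes about 350 µM. Here is what I would do.

First, make a 33 mM stock (10 mg/mL in DMSO). Your present one would put 3.5% DMSO on the cells at 350 µM, whereas 10.5 µL of the new one per final mL gives about 1.1%. Match that in controls, dilute freshly and watch for crystals.

Second, mount hyphae expressing tubulin-GFP in roughly twofold steps from 30 to 350 µM, and take the lowest dose that removes bundles by three minutes. Do not skip this, because the figure rests on limited evidence, results from other labs are mixed, and cell types may differ.

Third, film peroxisomes and tubulin together at that dose. Runs that persist in cells without bundles would support your claim. If they stop, look for recovery after washout to help exclude toxicity. Test actin separately with latrunculin B.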